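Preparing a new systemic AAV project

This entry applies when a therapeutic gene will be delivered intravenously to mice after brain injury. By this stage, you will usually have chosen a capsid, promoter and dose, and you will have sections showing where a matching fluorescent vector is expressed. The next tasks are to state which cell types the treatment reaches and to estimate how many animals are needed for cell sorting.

A cell appears labeled only if the vector reaches it, expression becomes detectable and the cell survives. Injury and cargo can affect this chain, so a reporter-only vector may misjudge a cell type's share more than tenfold.

1. Above all, pilot the exact therapeutic construct in injured mice under the planned dosing conditions, because matching capsid and promoter is insufficient.
2. Run injured and healthy reporter controls, so that cargo and injury effects can be told apart.
3. Sample at roughly three days, one week and the endpoint, since late tissue misses transient expression.
4. Co-stain GFP and cargo with CD31, NeuN, GFAP, Iba1 and Olig2 to assign cell types.
5. Record densities and percentages in core, border and contralateral tissue, because treatment may shrink the lesion.
6. Divide the cells required by the target cells recovered per mouse to size each pool. Use each vector's own cytometry yield, since yields may not transfer.
7. Assay unlabeled populations for cargo RNA and vector genomes, because fluorescence can miss expression.

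Support for this effect comes from very few vector designs, so repeat the pilot whenever yours changes.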